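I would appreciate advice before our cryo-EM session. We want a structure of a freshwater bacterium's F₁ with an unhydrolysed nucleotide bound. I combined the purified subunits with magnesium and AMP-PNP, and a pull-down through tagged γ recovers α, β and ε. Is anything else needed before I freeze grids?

A pull-down like yours arises whenever γε captures any αβ pairs, whether one, two or three. AMP-PNP can leave the third missing, so count them first. Assemble parallel samples with ATP, ADP, ATPγS and AMP-PNP, keep nucleotide and magnesium present, and screen top views for six large subunits. Trust their absence only if ATP gives full rings under identical handling. If AMP-PNP falls short, try ATPγS, which can hydrolyse slowly, or add AMP-PNP to cell-assembled enzyme. Other groups' findings are mixed, so rely on your own screen.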